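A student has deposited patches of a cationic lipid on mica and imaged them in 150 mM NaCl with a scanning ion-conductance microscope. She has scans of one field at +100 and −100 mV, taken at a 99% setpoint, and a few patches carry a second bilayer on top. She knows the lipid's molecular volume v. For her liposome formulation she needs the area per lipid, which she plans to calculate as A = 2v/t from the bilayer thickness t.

**1. Most people would first average the two patch heights. Does that give t?**

No. Each height equals t plus the pipette's standoff over lipid, minus its standoff over mica. Standoff peaks near zero surface charge and falls for either sign. Reversing the bias roughly mirrors that curve, so strongly charged mica still looks too low after averaging. The patch can appear several nanometres too thick, which could nearly halve A.

**2. Which height belongs in the formula?**

She should level the images and measure from the top of a first bilayer to the top of a second. These surfaces carry the same charge, so their standoffs cancel. She can confirm this by checking that the step vanishes when the aligned scans are subtracted. Without stacks, she would need atomic force microscopy at about 100 pN or a modelled standoff correction.

**3. What does the change in patch height with bias measure?**

It measures charge contrast. At her settings, σ_lipid − σ_mica ≈ 5.8[h(−100) − h(+100)], with σ in mC/m² and heights in nm.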